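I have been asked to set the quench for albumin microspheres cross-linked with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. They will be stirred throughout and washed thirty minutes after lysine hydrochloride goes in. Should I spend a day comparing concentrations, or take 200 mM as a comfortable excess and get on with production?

The second route picks the top setting without looking at the middle. Output often peaks partway up, because harder driving brings a hindrance of its own. A freezer mill can grind dried root more coarsely at full speed than at moderate speed, possibly because its magnetic field reverses before the striker completes each blow.

My hindrance would be the chloride that accompanies every lysine, since salt seems to retard the reaction. By choosing 200 mM I could leave the spheres cross-linking while believing that I had stopped them.

I'll spend the day. In this mixture, colour develops quickest around 50 mM and more slowly at 200 than at 20 mM. I'll compare 20, 50, 100, 150 and 200 mM in sphere-free solution at 437 nm, adding a tube of 50 mM plus 150 mM NaCl to test the salt explanation. Speed will be the thirty-minute absorbance divided by the 24-hour value that the high doses share. Since colour misses some products, I'll confirm that the winning dose leaves the washed spheres' shape stable.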